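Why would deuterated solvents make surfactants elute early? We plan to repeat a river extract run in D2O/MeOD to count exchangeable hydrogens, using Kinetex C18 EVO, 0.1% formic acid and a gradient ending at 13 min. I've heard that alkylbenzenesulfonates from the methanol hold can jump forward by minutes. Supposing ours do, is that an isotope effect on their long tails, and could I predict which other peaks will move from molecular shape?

The jump is real, but its cause is unresolved. In your system, alkylbenzenesulfonates, alkyl sulfates and other long-tailed anionic surfactants from the hold can elute up to about 10 min sooner, forming taller, narrower peaks near the end of the gradient.

One possibility is that isocratic elution reveals differences between ordinary and deuterated solvents that a steep gradient hides. Another is that the deuterated solvents carry ionic impurities. It is also unproven that shape, rather than charge, picks out the affected compounds, so don't predict from tails alone.

You can plan without the mechanism. Inject dodecylbenzenesulfonate and a late-eluting neutral in each eluent, with unscheduled full scan and a long hold, and trace their predicted masses through the whole run. Repeat this whenever the MeOD lot changes.

If the sulfonate comes early, the first thing to try is acquiring and matching all late peaks from 11 min until after their usual times. Start your search at 13–16 min, and trim or extend the window to fit your standards.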